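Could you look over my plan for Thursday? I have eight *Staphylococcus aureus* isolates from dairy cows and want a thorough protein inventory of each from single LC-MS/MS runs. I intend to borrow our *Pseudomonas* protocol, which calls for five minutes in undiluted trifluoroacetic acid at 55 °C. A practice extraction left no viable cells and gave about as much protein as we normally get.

Break these isolates mechanically. Brief acid treatment can kill *S. aureus* and give ordinary protein readings while yielding roughly threefold fewer identified peptides, so your practice extraction says little about depth.

After heating in 2% SDS, bead-beat with 0.1 mm silica for three 45-second rounds at 6.5 m/s, with 90-second rests.

The penalty is not established across strains. To check yours, prepare one culture by both routes in triplicate, run equal peptide loads identically with match-between-runs disabled, and let the peptide counts choose the protocol.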